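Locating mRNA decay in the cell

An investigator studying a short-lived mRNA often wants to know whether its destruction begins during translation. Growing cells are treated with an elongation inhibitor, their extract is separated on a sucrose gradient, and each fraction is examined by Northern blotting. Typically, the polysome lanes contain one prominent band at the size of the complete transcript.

This pattern cannot exclude decay on ribosomes, because continual synthesis keeps intact molecules far more numerous than intermediates. To expose the intermediates, stop transcription with actinomycin D for about one half-life, then freeze ribosomes with emetine for ten minutes before harvest. Older transcripts enter decay while no new ones replace them, so the proportion of fragments rises at the cost of half the full-length signal. Look for shortened polysomal species detected by a 3′ probe but not a 5′ probe. The timing is not widely tested, so compare a shorter interval and emetine alone.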